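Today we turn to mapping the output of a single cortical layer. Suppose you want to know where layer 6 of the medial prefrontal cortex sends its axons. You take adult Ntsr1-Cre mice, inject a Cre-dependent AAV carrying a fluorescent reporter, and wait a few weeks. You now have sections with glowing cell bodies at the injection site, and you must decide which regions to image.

The line's reputation says thalamus, but that reputation comes from primary cortex. Prefrontal results differ between labs. GN220 can label relatively few layer 5a neurons that densely innervate the nucleus accumbens, with none in layer 6. A line listed as GN209 labels mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. Whether founder line explains this is untested, so check your own mice. Confirm the line, then counterstain: layer 5a lies between the calbindin and Ctip2 bands, and FoxP2 marks layer 6. Image both accumbens and thalamus, or you may mistake a good injection for a failure.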